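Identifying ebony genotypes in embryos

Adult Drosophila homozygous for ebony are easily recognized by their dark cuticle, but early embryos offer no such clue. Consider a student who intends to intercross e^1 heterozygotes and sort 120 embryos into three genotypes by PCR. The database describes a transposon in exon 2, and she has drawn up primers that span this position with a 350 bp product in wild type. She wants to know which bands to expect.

She may see 350 bp in every lane, because e^1 stocks can yield wild-type-sized products across the annotated insertion. Findings vary between laboratories, so she should test dark homozygous adults before crossing. A normal-sized band rules out the assay, even with a transposon primer added.

For simple loss of function, she should choose e^11, which lacks about 500 bp and makes no detectable Ebony protein despite elevated mRNA. Once she has located the deletion, flanking primers giving 900 bp in wild type will give about 400 bp in homozygotes and both bands in heterozygotes.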